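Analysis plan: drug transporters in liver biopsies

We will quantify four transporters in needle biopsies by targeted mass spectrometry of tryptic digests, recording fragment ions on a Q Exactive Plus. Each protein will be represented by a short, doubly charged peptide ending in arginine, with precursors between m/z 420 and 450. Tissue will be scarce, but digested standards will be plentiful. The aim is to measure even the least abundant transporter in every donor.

The conventional first choice would be a normalized collision energy (NCE) of 27, perhaps refined by testing a few direct collision energies (CE) around its converted value of about 21. That window is too high. On this instrument, peptides like ours usually yield the most fragment signal at CE 10-12, so a local search would merely select the best of several weak settings.

We will therefore inject a constant amount of standard at CE 10, the lowest available value, and then at 12, 14 and onward until the response has clearly dropped. Each peptide will be scored by the combined area of its ten most intense fragments. NCE settings, including 27, will form a separate series, with no conversion between scales. We expect the higher maximum from direct CE, which nearly always provides it.

Fragments will be inspected for interference in liver digest. If a cleaner quantifier ion is needed, its own energy curve will determine the setting. Any peptide whose response only decreases from 10 will be reported as peaking at the instrument limit.

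Biopsies will be acquired at each peptide's best setting, with CE 10 as the default.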